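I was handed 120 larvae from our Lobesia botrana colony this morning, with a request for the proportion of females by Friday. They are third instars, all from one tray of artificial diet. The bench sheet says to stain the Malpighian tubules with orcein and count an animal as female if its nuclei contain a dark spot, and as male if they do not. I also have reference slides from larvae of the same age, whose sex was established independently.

The count depends on whether a female could lack the spot. That spot is sex chromatin, formed by the many W chromosome copies in a polyploid nucleus, and in this species it does become unreliable with age. It is tiny or absent in the very large nuclei of fifth instars, so late females can pass for males, and in adults it breaks into fragments.

My larvae are third instars, though, which is when the body is clear. The bench sheet is right for them, and I can follow it as written.

1. I will dissect out the tubules, keeping each larva on its own labelled slide.
2. I will fix the tissue briefly in Carnoy fixative and stain it with 1.5% lactic acetic orcein.
3. I will look over the reference slides as I normally would, to see the body in the females and its absence in the males.
4. I will inspect many nuclei from each larva, so that one speck of stain or one damaged cell cannot decide the call.
5. I will record a consistent body as female, even if it is small, and consistent absence in well-stained nuclei as male. An unreadable preparation will go down as undetermined.
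6. I will divide the number of females, F, by 120. If U preparations are unreadable, I will keep them in the total and report the range from F/120 to (F+U)/120.

I have no reason to rear this batch to pupation or to search every larva for gonads. At this stage, with reference females that reliably show the body, a clean negative is good evidence of a male. I will make up fresh fixative and start dissecting after lunch.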